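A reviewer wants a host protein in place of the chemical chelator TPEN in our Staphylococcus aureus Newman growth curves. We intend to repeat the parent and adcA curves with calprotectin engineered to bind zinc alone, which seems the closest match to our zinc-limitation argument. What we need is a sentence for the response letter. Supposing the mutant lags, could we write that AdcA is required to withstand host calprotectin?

The proposed sentence names the host protein, but the proposed reagent lacks one of its two metal sites. Work forward from what sets each curve.

Growth depends on the metals left available. Native calprotectin has a zinc site and another for zinc, manganese or ferrous iron. Disabling the latter both halves nominal zinc capacity and frees other metals, creating a different environment.

For each strain, define G = OD with protein / OD without protein. The importer's contribution appears in R = G(mutant) / G(parent). This corrects for baseline growth, but nothing in it cancels the metal environment, so R belongs to the protein used.

In Newman, at 480 µg/ml in the usual tryptic soy broth and buffer mixture, the distinction changes the answer. The adcA mutant falls behind with zinc-only protein and shows no detectable defect with wild type.

It follows that your reply needs R across a dose series of wild-type calprotectin. Because R near one leaves room for a backup role, include a strain lacking both AdcA and Cnt. Report variant curves separately, and write the reviewer's sentence from the wild-type ones.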